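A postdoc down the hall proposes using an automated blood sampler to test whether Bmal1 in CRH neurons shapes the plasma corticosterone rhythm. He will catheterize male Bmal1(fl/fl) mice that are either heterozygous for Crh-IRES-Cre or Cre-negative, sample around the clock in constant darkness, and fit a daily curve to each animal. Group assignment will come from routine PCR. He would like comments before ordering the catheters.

The natural first move is to treat every Cre-positive floxed mouse as a knockout and concentrate on sampling quality. Better sampling cannot help if the protein remains, however. In floxed males, one copy of this driver leaves BMAL1 in paraventricular CRH neurons. Two copies remove it, roughly halving the fecal corticosterone amplitude in darkness and scattering the peaks. The size of the effect in plasma is for him to measure.

Results differ between labs, so he should test his colony before any catheter surgery. He should genotype both Crh alleles and co-stain CRH and BMAL1 in floxed males with zero, one and two copies, all perfused at the same circadian time. He should then count BMAL1-positive CRH neurons and verify that nearby cells and the suprachiasmatic nucleus are spared.

Good deletion with one copy means he can proceed. If two are required, he should catheterize homozygous knockouts and enough unfloxed homozygous Cre controls to detect knock-in side effects. If those controls are abnormal, or neither dose deletes, he should adopt a different deletion strategy.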